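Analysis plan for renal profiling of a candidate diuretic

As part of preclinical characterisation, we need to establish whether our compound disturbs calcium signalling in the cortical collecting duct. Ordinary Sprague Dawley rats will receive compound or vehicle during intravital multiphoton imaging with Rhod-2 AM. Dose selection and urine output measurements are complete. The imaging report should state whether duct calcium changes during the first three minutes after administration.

Load the ducts by micropuncture and verify their labelling before dosing. Dye injected beneath the capsule mainly ends up in proximal tubules, and an anion transport inhibitor does not redirect it. Empty duct cells would make the compound appear inert. This expectation comes from limited mouse imaging, so pilot both loading and signal stability in rats.

At several late-filling distal segments, identified with filterable green tracer, slowly infuse approximately 100–200 µM Rhod-2 AM into or beside the tubule. After half an hour, retain only healthy cells in flowing, branched ducts whose diffuse fluorescence clearly exceeds that of uninjected areas.

Collect three minutes on each side of dosing at one frame per second, then confirm responsiveness with local ATP. Spontaneous spikes of around threefold may occur and must not automatically be attributed to the compound. Express background-corrected traces relative to the level between spikes. Compare changes in average signal and spike frequency with vehicle, using one value per rat for each measure.

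Report lumen width too, since a diuretic could raise calcium simply by increasing flow.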